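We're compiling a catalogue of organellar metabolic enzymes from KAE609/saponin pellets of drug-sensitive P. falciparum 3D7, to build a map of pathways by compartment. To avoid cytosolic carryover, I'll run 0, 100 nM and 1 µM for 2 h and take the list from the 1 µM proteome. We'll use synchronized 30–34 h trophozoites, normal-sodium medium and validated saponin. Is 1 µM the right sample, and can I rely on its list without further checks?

Yes, 1 µM is the right sample. It completely releases a cytosolic enzyme that 100 nM releases only in part, and this holds with different tags and with endogenous or episomal expression. You can also count on strong mitochondrial and apicoplast signals remaining.

The list still needs checking, however. Equally clean separation hasn't been demonstrated for other proteins or other organelles, and membrane-bound proteins stay in the pellet too.

After 0.05% saponin and two PBS washes, blot a portion of each preparation before sending it for mass spectrometry. Require EXP2 throughout and aldolase loss only with drug, using dilutions of the untreated pellet to check sensitivity. If aldolase hangs on, inspect the staging and saponin before going higher.

Then follow each enzyme across the three doses. Leave out those that disappear at 1 µM, even if they are plentiful at 100 nM. Keep those that weaken but persist, and look for a plateau before giving percentages. Enter the survivors as candidates, and place them on your pathway map as imaging with organelle markers confirms them.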